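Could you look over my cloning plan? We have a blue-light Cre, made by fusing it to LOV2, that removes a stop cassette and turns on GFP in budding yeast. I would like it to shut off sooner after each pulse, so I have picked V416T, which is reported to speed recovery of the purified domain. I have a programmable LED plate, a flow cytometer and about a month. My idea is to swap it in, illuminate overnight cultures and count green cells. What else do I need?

A quick count of green cells could credit light with excision that happened in the dark. Recovery mutations often damage the switch in a fusion, so start by expecting higher background. Excision is permanent, and even a slow leak accumulates overnight.

1. Build several candidates, including T418S, since you may lose most of them.

2. Grow each beside the parent for the same time, with and without light. This matters most. Discard anything leaky or unresponsive before doing kinetics.

3. Hold the temperature fixed, because warmth can raise recombination severalfold. Measure the ceiling, the highest conversion attainable, which plasmid loss can keep well below 100%. Report the dark fraction separately from induction, (light − dark)/(ceiling − dark).

4. Pulse the survivors at periods of 10 and 60 seconds, with the light on for 10–50% of each. A faster variant lags with long gaps and catches up with short ones, whereas a weakened enzyme stays behind.

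5. Model the active fraction as dp/dt = kon(1 − p) − koff·p. Here kon is proportional to intensity, about one per second in bright light. Assuming saturated DNA sites, the rate R is R0 times the binomial probability that at least x of four subunits are active. Predicted induction is 1 − exp(−∫R dt). Fit koff and R0 for each variant. The model has no dark activity, so keep leaky variants out.

6. Repeat for x from one to four, and confirm that the parent deactivates in tens of seconds. Quote mutant-to-parent koff ratios, since absolute values depend heavily on x. The gain may be far smaller than in the purified domain.

The evidence for leak is narrow and results differ between labs, so let your own dark cultures decide whether it applies to you.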